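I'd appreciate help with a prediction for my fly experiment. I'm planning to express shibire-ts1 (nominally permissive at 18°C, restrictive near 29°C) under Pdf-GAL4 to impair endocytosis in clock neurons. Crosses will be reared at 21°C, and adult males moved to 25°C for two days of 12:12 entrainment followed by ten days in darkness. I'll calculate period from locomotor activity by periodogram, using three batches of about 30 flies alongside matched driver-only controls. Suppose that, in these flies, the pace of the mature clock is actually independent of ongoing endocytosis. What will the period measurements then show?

You should see essentially the same period in both groups, roughly 23.5 to 24.5 hours, with no substantial shift repeating across the three batches.

The small PDF neurons largely set the behavioral period in darkness. At 25°C, shibire-ts1 probably inhibits their endocytosis only partly, but if the mature clock's pace is independent of that process, the degree of inhibition makes no difference to its speed.

Rearing deserves a moment's thought, because Pdf-GAL4 is active from larval life and 21°C is a little above the nominal permissive temperature. To change your result, though, inhibition at 21°C would have to be strong enough to alter development, and the alteration would have to reset the adult period permanently. You are rearing about eight degrees below the restrictive temperature, so any inhibition should be slight. Period also comes mainly from the continuing synthesis, modification and degradation of clock proteins, and modest wiring defects would more readily weaken a rhythm than change its pace. Even losing PDF signaling altogether mainly causes rhythms to fade, with the remaining ones shortened by only about an hour. A sizeable shift from slight leakiness during rearing is therefore unlikely, and I would keep the crosses at 21°C.

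Ten days of recording should give good individual estimates. Assuming a standard deviation of roughly half an hour, each batch mean will have a standard error near 0.1 hour. With about 90 flies per genotype, you may resolve differences of a few tenths of an hour, which is also the size that genetic background commonly produces, so judge the effect by its magnitude. Calculate period from the rhythmic flies and report the fraction rhythmic alongside it. Expect overlapping distributions, with genotype means within about half an hour of each other.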